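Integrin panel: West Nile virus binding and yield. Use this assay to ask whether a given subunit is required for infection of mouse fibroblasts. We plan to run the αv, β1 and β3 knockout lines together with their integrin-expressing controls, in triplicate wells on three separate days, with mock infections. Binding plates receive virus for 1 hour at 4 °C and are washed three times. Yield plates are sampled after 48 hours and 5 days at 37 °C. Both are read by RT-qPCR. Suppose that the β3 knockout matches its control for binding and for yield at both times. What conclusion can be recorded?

Cold binding followed by a yield measurement was developed for adherent, permissive cells. It relies on the monolayer surviving the washes and on new virus rising well above leftover inoculum. Mouse fibroblasts support West Nile virus replication, and β3-null cells keep their β1 integrins for attachment, so they should meet both conditions. Unequal cell loss would have to offset a real defect almost exactly, in both binding and yield, to manufacture your match. Just confirm that yields exceed the post-wash input, since mocks won't show that.

You might also wonder whether permanent deletion has let another integrin take over, for instance through more αv pairing with β5. That is plausible, and it could hide a contribution that β3 normally makes. It cannot hide a strict requirement, though: if another molecule can stand in and infection proceeds, β3 is dispensable. Compensation would matter for a claim that β3 plays no part, which goes beyond your question.

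The other limit is sensitivity. Binding at 4 °C includes attachment to molecules such as glycosaminoglycans, and yield may have plateaued by day 5, or be approaching it at 48 hours. A modest delay in entry could therefore escape you. Losing an essential factor, however, should cut yield by orders of magnitude, and neither effect would conceal that at both times.

You can record that β3 is not required for West Nile virus binding to, or productive infection of, these mouse fibroblasts, and that its deletion caused no detectable change in bound viral RNA or in RNA yield at 48 hours or 5 days. Keep the statement to the virus strain and conditions tested. It leaves room for a redundant role or a role in other cell types, but it needs no further experiment to stand.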